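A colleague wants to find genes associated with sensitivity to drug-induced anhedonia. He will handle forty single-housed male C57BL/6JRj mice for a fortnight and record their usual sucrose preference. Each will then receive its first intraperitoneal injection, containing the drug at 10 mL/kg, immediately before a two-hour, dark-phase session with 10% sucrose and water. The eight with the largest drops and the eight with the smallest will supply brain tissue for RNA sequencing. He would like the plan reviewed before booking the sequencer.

The ranking needs fixing before any tissue is taken. An unfamiliar injection, including plain saline, raises water intake in these mice from almost none to around half a milliliter, while sucrose intake changes little. For an animal drinking 2 mL of sucrose, that removes nearly twenty points of preference. His most sensitive mice could simply be those that drank the most water after the needle. Since stress probably drives that response, the gene list might reflect injection stress. A fortnight of handling will not prevent the extra drinking.

He should begin with three or four stable uninjected sessions to establish the normal range for water. Each fluid needs its own measurement, less the drip from an empty cage, and he should watch for corrections that give negative volumes.

He should then inject vehicle immediately before a session every day, allowing about two weeks and continuing until the drug is given. This is a workable schedule, although it has not been proved the best one. The decisive measurement is water intake on the days of injection. Normal drinking on a day off says nothing about habituation, and neither does constant sucrose intake. As a rough criterion, he can require three injected sessions running within the uninjected range, and carry on if water remains above it.

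Each animal's drop should be measured from its final vehicle sessions, with preference calculated as 100 × sucrose / (sucrose + water). Some mice must be randomly assigned to vehicle on the drug day, to show how much scores move without the drug.

Before ranking, he should analyze the two volumes separately. If water climbs in the vehicle mice as well as the treated ones, he should habituate longer and retest before collecting brains. A mouse whose sucrose intake holds steady should not be labeled anhedonic on its ratio alone. I recommend booking the sequencer only after the habituated test shows a drug effect on sucrose drinking itself.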